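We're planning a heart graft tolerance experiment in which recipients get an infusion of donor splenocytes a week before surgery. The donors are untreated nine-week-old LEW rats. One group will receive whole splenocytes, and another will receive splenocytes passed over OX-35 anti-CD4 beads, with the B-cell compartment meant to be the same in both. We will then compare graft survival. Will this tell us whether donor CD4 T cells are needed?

A hasty reading would credit any survival difference to T cells, although your B cells may differ too. Most LEW marginal zone B cells carry CD4, nearly half at T-cell brightness, so that staining predicts losses on your beads.

First try depleting through CD3 or TCR, and add purified CD8 T cells back if you need them. Count marginal zone cells (CD45RA-positive, HIS57-positive) and follicular cells before and after, and divide each absolute output by its input. Much lower marginal zone recovery means selective loss. Infuse a preparation in which the two recoveries are comparable.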